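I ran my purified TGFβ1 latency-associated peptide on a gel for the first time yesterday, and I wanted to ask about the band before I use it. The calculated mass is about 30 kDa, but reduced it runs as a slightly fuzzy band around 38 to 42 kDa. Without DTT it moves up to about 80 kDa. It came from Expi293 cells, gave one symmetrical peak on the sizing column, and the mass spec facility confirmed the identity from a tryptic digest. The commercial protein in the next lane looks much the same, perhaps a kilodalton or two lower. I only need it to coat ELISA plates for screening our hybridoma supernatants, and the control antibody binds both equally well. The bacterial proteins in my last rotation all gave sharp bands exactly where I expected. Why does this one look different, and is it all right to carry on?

Yes, carry on. This is how latency-associated peptide from mammalian cells should look. Each chain has three N-linked glycosylation sites, and the sugars add apparent mass and vary between molecules, giving a higher, fuzzier band. Your bacterial proteins had no such sugars, so they ran sharply at their calculated sizes. The 80 kDa band without DTT is the normal dimer, with two chains joined by disulfide bonds.

The small difference from the commercial protein probably reflects a different host cell or tag. With a symmetrical sizing peak, confirmed identity and equal antibody binding, you don't need any further checks.

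For the screen, start with 50 to 100 µL per well at 1 µg/mL in PBS on high-binding plates overnight at 4°C, then block with 1% BSA for an hour. Include your control antibody and unused hybridoma medium on each plate. If your protein shares a tag with the immunogen, test the hits against an unrelated protein carrying that tag to weed out tag binders. Freeze the stock in single-use aliquots at −80°C so that the same batch sees you through subcloning.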